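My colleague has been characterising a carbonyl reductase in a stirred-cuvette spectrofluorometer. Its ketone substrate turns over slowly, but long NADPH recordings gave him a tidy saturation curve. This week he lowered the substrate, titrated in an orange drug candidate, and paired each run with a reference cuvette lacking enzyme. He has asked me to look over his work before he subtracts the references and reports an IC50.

My review is that he should first overlay each trace on its reference. The saturation curve was collected without the drug, which can both slow the enzyme and dim NADPH. What remains of the enzymatic slope may be smaller than the drift between cuvettes. If a reference falls faster than its partner, subtraction yields negative activity, and errors the other way can exceed 100%. A separate NADPH standard curve for every dose would merely rescale those numbers.

This drug may prove harmless optically, but unless the inhibited traces are clearly steeper, he should switch to detecting the alcohol formed. After confirming a single product and a linear time course, he should run triplicates slightly below Km and quench them with cold acetonitrile after equal intervals. He should then add internal standard, remove protein, and use chromatography with mass spectrometry, calibrated against the authentic alcohol. The references should contain no product, leaving no drifting baseline to subtract. Rates are v = [product]/time, and fitting v/v₀ = 1/[1 + ([I]/IC50)^h], with solvent-control rate v₀ and slope factor h, gives his answer.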